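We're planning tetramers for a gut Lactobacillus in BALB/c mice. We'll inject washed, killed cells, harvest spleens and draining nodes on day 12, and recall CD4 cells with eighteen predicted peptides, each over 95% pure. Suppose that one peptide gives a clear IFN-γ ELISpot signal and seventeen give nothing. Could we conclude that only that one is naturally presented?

Consider what a blank well means when the immunogen contains thousands of possible targets and the test antigen is just one. To score, that target must be presented, and its T cells must also become common enough to count. With so many specificities responding together, plenty probably never get there.

Your positive would therefore be a good candidate, perhaps a dominant epitope. The other seventeen would remain undecided. Bacterial priming can overlook even an epitope whose tetramer stains cells after mucosal colonization. The evidence for this is narrow and comes from C57BL/6 mice, so treat it as a risk to check in your system.

You can check by swapping the two antigens. Prime with two pools of nine peptides, using 100 µg of each subcutaneously with 25 µg LPS in incomplete Freund's adjuvant, and give controls the adjuvant alone. On day 12, recall CD4 cells, with irradiated naive splenocytes, against subpools of three and separately against titrated whole killed Lactobacillus. Narrow down promising subpools in new mice. Because the rare cells have now been multiplied, any overlooked epitope should have a better chance of showing in the bacterial wells. Count a candidate as presented from cultured bacteria when both its peptide recall and its bacterial recall, less no-antigen counts, exceed those of the controls.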